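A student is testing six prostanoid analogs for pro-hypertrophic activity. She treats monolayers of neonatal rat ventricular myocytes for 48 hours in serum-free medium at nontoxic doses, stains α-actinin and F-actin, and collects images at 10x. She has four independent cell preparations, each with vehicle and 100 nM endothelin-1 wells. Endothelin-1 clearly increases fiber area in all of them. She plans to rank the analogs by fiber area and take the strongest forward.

**Question 1. When would a ranking by fiber area be misleading, and does that apply here?**

It can mislead in flat cultures of human iPSC-derived cardiomyocytes, possibly because they are structurally immature. In those cells, morphology and proBNP staining can both miss compounds that raise NPPA or NPPB mRNA severalfold, and even endothelin-1 can reduce detected fiber area. Every compound then needs transcript measurements before being called inactive. This student's cells come from neonatal rats, where fiber area tracks hypertrophic gene expression, and her control behaves accordingly. She can proceed as planned.

**Question 2. How should she get from images to a ranking?**

She should apply the same segmentation settings to treated and control wells, inspecting some masks while blind to treatment. Next she should calculate fiber area per myocyte, using α-actinin to exclude fibroblasts, which also contain F-actin. She then averages replicate wells within each preparation and divides each treatment mean by that preparation's vehicle mean. This gives four independent ratios per analog. Finally, she calculates the mean and confidence interval of the log ratios, converts them back to fold changes, and ranks the analogs. Those with the largest increases clearly beyond vehicle variability go forward, and any with intervals too wide to judge are repeated.

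**Question 3. Must she run qPCR on the low-ranking analogs, or see larger cell outlines, before choosing?**

She needs neither. Fiber area is an appropriate readout for choosing the strongest agonists in this preparation, and a strong stimulus can be expected to increase it by roughly half. Whole-cell area may change less clearly, so an inconclusive result there does not cancel a consistent fiber response. Staining intensity offers further support from the images she already has. She should report her ranking for the doses and exposure tested and move on with the leading analogs.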